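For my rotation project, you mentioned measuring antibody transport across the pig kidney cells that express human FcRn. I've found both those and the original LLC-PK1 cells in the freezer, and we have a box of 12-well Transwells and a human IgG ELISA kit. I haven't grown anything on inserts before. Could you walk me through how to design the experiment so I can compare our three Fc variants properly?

Run all three variants on both lines side by side, with wild-type IgG and ideally an FcRn non-binder such as I253A/H310A/H435A. LLC-PK1 may express pig FcRn, which binds human IgG, so the non-binder is your true background control.

- Seed about 100,000 cells per 0.4 µm insert, with 0.5 mL above and 1.5 mL below. Feed every two days without touching the membrane, and allow roughly five to seven days.
- Follow electrical resistance (TEER) until it plateaus, subtracting a blank insert and multiplying by area. Exclude inserts well below others of the same line.
- Wash and equilibrate without serum for an hour. Add 50 to 100 µg/mL antibody on top in HBSS with MES at pH 6.0, with HBSS and HEPES at pH 7.4 below. Include 0.1% ovalbumin to limit adsorption.
- Collect the lower chamber after two hours at 37°C, then check for leaks with Lucifer yellow.
- Use triplicate inserts on three separate days. Give each variant its own ELISA standard curve, since Fc mutations can alter detection.

Report ng/cm²/hour relative to wild type, showing both lines separately. For FcRn-dependent transport, subtract the non-binder within each line. Subtracting the parental signal estimates only the gain from adding human FcRn. If your variants bind FcRn at neutral pH, also test pH 7.4 on both sides.

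Start with one practice plate of wild type and non-binder, after confirming human FcRn expression. If the signal is too low, extend to four hours.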